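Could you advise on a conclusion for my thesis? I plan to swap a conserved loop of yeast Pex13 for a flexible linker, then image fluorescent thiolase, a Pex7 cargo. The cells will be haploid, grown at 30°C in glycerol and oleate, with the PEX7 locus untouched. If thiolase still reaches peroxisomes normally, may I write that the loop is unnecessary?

Your claim would rest on success under one comfortable condition, where weakened and intact systems can both score full marks. Similarly, cold detergent leaves loosely and tightly bound membrane raft proteins equally insoluble, and it takes some warming to separate them.

Your comfortable condition is native Pex7. There is enough to sustain import even with faulty recycling, so a useful loop could look unnecessary.

Write "no defect detected at native Pex7 levels" until you have retested with less carrier. Use a tetracycline riboswitch to cut Pex7 about tenfold in both strains, verify by blot, and make sure wild type still imports. Also check, at native expression, whether a larger share of Pex7 pellets with the mutant's organelles at 20,000g, which would suggest that it is stuck.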